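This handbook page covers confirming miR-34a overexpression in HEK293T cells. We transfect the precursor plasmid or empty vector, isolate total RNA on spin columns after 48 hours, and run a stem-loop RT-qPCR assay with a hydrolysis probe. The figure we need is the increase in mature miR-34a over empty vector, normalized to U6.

1. Treat the RNA with DNase I, then inactivate the enzyme. Plasmid passes through column purification and can register as miRNA despite the probe.
2. Prepare a matching aliquot without enzyme and reverse transcribe both. A negative no-RT well is insufficient, because DNA gives most of its signal only after reverse transcription.
3. Subtract the U6 Ct from the miR-34a Ct to get each ΔCt. Inflation is approximately 2^(ΔCt treated − ΔCt mock), and a value near one suggests little interference.
4. Report overexpression from digested RNA, so that plasmid is not counted as product.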